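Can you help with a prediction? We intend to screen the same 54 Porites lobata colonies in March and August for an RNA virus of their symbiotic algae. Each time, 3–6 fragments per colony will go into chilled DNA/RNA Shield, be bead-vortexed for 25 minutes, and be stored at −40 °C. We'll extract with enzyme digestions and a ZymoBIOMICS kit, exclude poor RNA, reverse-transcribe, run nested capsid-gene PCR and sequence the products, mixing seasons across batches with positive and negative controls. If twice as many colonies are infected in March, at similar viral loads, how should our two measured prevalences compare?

Let's write measured prevalence as true prevalence times the chance of detecting an infection, plus any false positives. Our ratio survives if detection is similar in both seasons and false positives are rare.

First, poor cDNA could make infected colonies look negative. If we detect 80% of infections in both months, illustrative prevalences of 60% and 30% become 48% and 24%, which is still twofold. To erase the difference, March detection would have to be half as good as August's. Could something seasonal do that? Mucus, algal density and freezer time may differ, but we have the same colonies, similar viral loads, several fragments each and identical preservation. We also exclude poor RNA and mix seasons across batches, and nested PCR tolerates moderate differences in template yield unless we are near its detection limit. A twofold seasonal bias is therefore unlikely. Amplifying an algal transcript from the negatives would check the cDNA directly.

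Second, false positives would not cancel, because adding the same background to both months pulls the ratio toward one. Nested PCR can pick up carryover or virus-like sequences in residual algal DNA. However, contamination common enough to matter should appear in our negative controls, and sequencing helps flag carryover and degenerate genomic copies. The kit's usual DNase step makes the genomic route unlikely, which a reaction without reverse transcriptase can confirm.

So we should measure about twice the prevalence in March as in August, with both figures possibly a little below the truth and the ratio only approximate with 54 colonies. We should count excluded samples as missing and compare colonies with usable RNA at both visits.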